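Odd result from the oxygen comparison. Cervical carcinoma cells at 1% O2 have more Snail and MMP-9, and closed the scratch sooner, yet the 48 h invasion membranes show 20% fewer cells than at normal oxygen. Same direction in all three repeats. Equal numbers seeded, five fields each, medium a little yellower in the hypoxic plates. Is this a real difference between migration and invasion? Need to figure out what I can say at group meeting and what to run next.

It could be real, but my best bet is that you have fewer cells overall after 48 hours at 1% oxygen. Membrane counts reflect growth and survival as well as invasion, and a modest growth slowdown would easily give 20%.

Next, carcinoma cells can cross and then drop into the lower well over 48 hours, especially with serum on top. If hypoxia loosens their grip, the membrane could show fewer even though as many or more crossed. That's uncertain for your cells, so count the well floors and viable floaters in both arms. Scale field counts to each surface's area, then report underside and lower well cells separately and summed.

Then there's acidification. The yellower medium fits increased glycolysis, and low pH or glucose depletion could slow the cells. Check pH immediately on removal, and if it has dropped, use more medium, fewer cells or 10 to 25 mM HEPES in both arms. Sampling is also worth checking, since five fields can mislead if the cells are distributed differently. Recount the whole of your existing membranes blind.

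A true difference is possible, because scratch closure tests sheet movement on plastic, while invasion needs cells to cross matrix and pores. More MMP-9 also needn't mean more active enzyme.

At group meeting I'd show the three paired results and say, "Hypoxia increased Snail and MMP-9 and sped up scratch closure. Underside counts were about 20% lower in all three repeats, but aren't yet corrected for cell number or detachment, so we can't conclude that invasion is reduced."

The quickest test is to plate cells in the assay medium at both oxygen levels and count viable cells at 24 and 48 hours. Count directly, because hypoxia distorts MTT and ATP readouts. A similar 20% shortfall would largely explain your result.

Then run coated and uncoated inserts side by side for 16 to 24 hours, with unswabbed duplicates for total cell number. Precondition the hypoxic cells for 24 hours and equilibrate their medium overnight, so the shorter assay still captures the response. If the coated to uncoated ratio falls in hypoxia with pH matched and lower well cells included, you have good evidence of an invasion-specific effect. I'd follow that with gelatin zymography for MMP-9 activation, and use spheroid invasion in collagen if the inserts remain ambiguous.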